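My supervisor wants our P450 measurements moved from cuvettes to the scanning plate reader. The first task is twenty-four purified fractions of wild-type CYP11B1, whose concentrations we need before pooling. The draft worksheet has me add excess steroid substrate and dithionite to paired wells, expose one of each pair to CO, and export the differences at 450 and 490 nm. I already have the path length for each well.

Changing instruments won't change the chemistry. Despite excess steroid, dithionite will leave some CYP11B1 ferric and unable to bind CO, so these wells would read low. The simplest fix on a plate is to skip reduction. I'll add 400 µM 11-deoxycorticosterone, scan against matched blank wells, and make sure the peak has moved fully to about 392 nm. With ε393 = 96 mM⁻¹ cm⁻¹, each fraction's concentration in µM is A393 × dilution / (0.096 × path in cm). Any CO cross-check gets 5 mM Cymal-5 instead of steroid, plus absolute scans to verify complete conversion.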